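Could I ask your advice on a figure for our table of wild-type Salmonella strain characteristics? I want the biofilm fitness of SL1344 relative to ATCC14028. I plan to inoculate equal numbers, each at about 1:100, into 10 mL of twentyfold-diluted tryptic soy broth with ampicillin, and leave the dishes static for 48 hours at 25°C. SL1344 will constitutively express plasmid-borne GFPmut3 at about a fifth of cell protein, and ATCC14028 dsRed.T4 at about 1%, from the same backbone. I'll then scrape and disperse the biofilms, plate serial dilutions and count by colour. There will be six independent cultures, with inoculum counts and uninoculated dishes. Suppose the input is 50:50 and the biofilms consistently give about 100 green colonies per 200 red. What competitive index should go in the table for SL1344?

The broth, dish, scraping and plasmid backbone are shared by both strains, but the labels differ greatly in cost. GFP at a fifth of cell protein diverts ribosomes, amino acids and energy from growth and matrix production, whereas dsRed at 1% takes little. A rough expectation is a growth-rate penalty of at least 20% for SL1344, regardless of its own biofilm ability.

That is large enough to matter. Allowing roughly five doublings in this dilute medium, a strain growing 20% more slowly completes only four and finishes at half its competitor's abundance. The label alone could thus produce the entire result. Inoculum counts precede this growth, and all six cultures share the bias.

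Ampicillin adds a lesser complication. Resistant cells destroy it, so selection fades over 48 hours, and any SL1344 cells that lose the costly plasmid or silence GFP gain an advantage while disappearing from the green count. The extent depends on plasmid stability, but this would also understate SL1344.

The arithmetic gives (100/200)/(50/50) = 0.5, but that describes these two labelled constructs and should not enter a table of wild-type characteristics. SL1344 may really be the poorer biofilm competitor, but this experiment cannot separate that from the GFP burden or supply a reliable correction. The competition should be repeated with low, matched expression, preferably from the same neutral chromosomal site, with colours swapped between strains. A green-versus-red competition within one strain should give an index near 1 before the between-strain value is tabulated.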